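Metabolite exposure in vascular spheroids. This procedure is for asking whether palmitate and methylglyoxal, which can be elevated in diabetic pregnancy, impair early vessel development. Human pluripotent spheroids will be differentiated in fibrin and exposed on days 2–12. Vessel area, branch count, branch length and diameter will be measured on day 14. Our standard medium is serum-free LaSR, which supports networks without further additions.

1. Expose gels both with and without 50 ng/ml VEGF plus 20 ng/ml FGF2, even though controls don't need them. Some human spheroids, from one line at minimum, form similar networks either way, yet DAPT prevents vessels with the factors and only makes them thinner and shorter without. Metabolite damage might also be understated.
2. Give each medium its own carrier controls, so that medium effects aren't attributed to metabolites.
3. Record sheets and rounded cells, because vessel measurements can miss them.
4. Follow up any metabolite that reproducibly disturbs networks in either medium.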